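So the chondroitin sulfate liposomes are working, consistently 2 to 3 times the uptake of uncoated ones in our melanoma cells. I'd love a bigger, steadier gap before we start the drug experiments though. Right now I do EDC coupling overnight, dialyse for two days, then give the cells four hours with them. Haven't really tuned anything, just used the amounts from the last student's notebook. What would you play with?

I'd start with the cell incubation, since it's cheap to change and four hours may let nonspecific uptake catch up. Then tune coating density.

1. Compare 30 minutes and 1, 2 and 4 hours at roughly 10, 30 and 100 µM lipid. Receptor uptake saturates, so shorter times and lower doses often widen the gap.
2. Try a quarter, one and four times your current chondroitin sulfate input, checking size and zeta potential. More isn't always better.
3. Assuming you're coupling to amine lipids, activate the polymer with fresh EDC and sulfo-NHS in MES at pH 5.5 to 6 for 15 minutes, then react with liposomes at pH 7.2 to 7.5 for two to four hours. Start near 0.2 EDC per carboxyl to limit crosslinking.
4. Check your dialysis cutoff. Free polymer competes for CD44 and won't clear a 12 to 14 kDa membrane well. Use 300 kDa or a Sepharose CL-4B column.

For steadiness, fix confluence and passage range, harvest with Accutase to spare CD44, and normalise to each batch's fluorescence. Confirm your best condition in three batches, with excess free chondroitin sulfate as a competition control.

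A consistent two to threefold is already enough to start. Use a short drug pulse and washout, because continuous exposure lets leaked drug erase the difference.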